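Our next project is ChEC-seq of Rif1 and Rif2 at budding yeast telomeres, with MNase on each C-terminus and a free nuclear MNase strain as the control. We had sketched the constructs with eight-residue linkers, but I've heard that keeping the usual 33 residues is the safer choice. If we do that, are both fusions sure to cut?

No. It is the right default, but its success with these two proteins is not established. It does give strong cutting with Rap1, where bench experience predicts nothing detectable at eight residues.

Build the long fusions, verify their sequences, and compare their DNA with the free MNase strain's on a gel, before and 2.5 minutes after calcium. Include any short version you still want. If no version of a protein smears more than the control, check expression, permeabilisation and longer digestion, then try its other terminus. Sequence the fusions that out-smear the control.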